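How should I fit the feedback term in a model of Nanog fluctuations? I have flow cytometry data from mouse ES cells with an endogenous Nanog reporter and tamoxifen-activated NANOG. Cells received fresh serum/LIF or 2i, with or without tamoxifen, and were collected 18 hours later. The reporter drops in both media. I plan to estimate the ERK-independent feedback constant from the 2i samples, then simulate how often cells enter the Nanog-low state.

Your samples spent 18 hours in the same 2i. Its CHIR99021 lets ERK phosphorylation recover from roughly hour 8 despite 1 µM PD0325901, with or without tamoxifen. Your constant could therefore absorb ERK-driven feedback and distort the simulation.

Fit it instead to cells adapted to serum/LIF plus PD0325901 only, using 1 − (induced/uninduced) on background-subtracted medians. That medium holds ERK down and should abolish autorepression, so the constant may be near zero. Not every lab sees this pattern, so run a phospho-ERK time course in both media before setting ERK to zero anywhere.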